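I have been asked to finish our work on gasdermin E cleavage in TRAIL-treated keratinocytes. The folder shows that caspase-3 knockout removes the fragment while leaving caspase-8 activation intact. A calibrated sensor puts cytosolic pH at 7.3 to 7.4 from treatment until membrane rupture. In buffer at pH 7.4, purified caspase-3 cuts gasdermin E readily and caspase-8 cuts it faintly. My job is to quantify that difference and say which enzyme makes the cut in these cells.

My first question is whether the buffer represents the cells. It can fail to do so when stress or lactic acid acidifies the cytosol. At pH 6.5, caspase-8 cuts gasdermin E substantially better, at the Asp270 site that caspase-3 also uses, and limited evidence suggests that it can then bypass caspase-3. With acidified cells, I would vary pH before anything else.

These keratinocytes stay at 7.3 to 7.4 throughout the period when cleavage occurs. The buffer already matches them, so I will go straight to the ordinary dose and time series.

I will hold substrate at 2 µM, titrate each enzyme, include an enzyme-free tube and sample at 0, 30 and 120 minutes. From partially digested samples, I can estimate kcat/Km as −ln(1 − f)/(E × t), where f is the fraction cleaved, E is active enzyme concentration and t is time. That requires substrate well below Km.

Together with the knockout, the existing digests support caspase-3 as the direct protease. I will report that for this stimulus, with efficiencies labelled as measured at pH 7.4.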